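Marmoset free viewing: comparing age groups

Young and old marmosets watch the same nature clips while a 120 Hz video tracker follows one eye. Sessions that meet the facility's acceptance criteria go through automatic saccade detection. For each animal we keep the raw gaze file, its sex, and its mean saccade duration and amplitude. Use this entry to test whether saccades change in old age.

1. Calculate each animal's percentage of invalid samples. Gaps clip or split saccades, so a less well tracked group can seem to make shorter ones, even with most sessions below 1% loss.
2. Fit `outcome ~ age_group + sex`, then add `percent_invalid` as a continuous slope. Include it even if aging eyelids cause the gaps, because clipped saccades are measurement error.
3. Report both group estimates and the slope, with confidence intervals. An effect that fades cannot be separated from tracking quality, though it may still be real.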